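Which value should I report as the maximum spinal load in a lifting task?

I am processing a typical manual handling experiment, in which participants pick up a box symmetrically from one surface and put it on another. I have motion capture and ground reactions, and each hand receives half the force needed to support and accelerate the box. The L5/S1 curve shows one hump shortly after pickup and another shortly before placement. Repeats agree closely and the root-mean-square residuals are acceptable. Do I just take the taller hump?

Check both humps first, because they lie where your hand forces are least reliable. Weight passes gradually between surface and hands, whereas your model switches it all at once. This tends to make peaks up to about 25% too high and push them towards pickup or placement. The same error recurs in every repeat.

Find those two events from the box's vertical trajectory, cut the interval into four, and extract the first- and last-quarter peaks separately. Then plot the vertical pelvis residual, the force added to keep the model balanced. Its maximum should be less than 5% of peak net external force. Root-mean-square values can pass despite short spikes, and any hump coinciding with a spike is suspect.

If size or timing matters, collect trials with six-axis handle sensors and apply those loads instead of the box's mass. Otherwise, report both peaks as uncertain and more likely high than low. Don't substitute the mid-phase value or apply a blanket discount. Results conflict between laboratories, so see whether your own setup shows the bias.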